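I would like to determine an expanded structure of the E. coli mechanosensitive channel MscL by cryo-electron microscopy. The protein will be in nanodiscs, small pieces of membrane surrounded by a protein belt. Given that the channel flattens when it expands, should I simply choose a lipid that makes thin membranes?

Use the long, saturated lipid DSPC instead. In nanodiscs it shifts E. coli MscL into flattened, partly expanded states, whereas DMPC and DOPC, despite normally forming thinner membranes, leave it closed. Why this happens is still uncertain.

Assemble DSPC discs alongside a DOPC control, image each briefly, and compare averaged side views. In the best-resolved expanded state, the part crossing the membrane is about a third shorter. Once you see flattened particles in DSPC and closed ones in the control, collect a large DSPC dataset.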